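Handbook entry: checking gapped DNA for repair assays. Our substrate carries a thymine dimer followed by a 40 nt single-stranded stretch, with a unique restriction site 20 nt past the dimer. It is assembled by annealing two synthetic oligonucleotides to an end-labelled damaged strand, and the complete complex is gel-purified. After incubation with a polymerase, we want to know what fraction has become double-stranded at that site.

After fork replication, lagging-strand daughters can survive a cut this close, which calls for sites staggered to about 85 nt and identification of nascent strands. This substrate is annealed and has no lagging-strand daughters, so one cut is enough.

1. Digest with the duplex-specific enzyme, because only filled sites will be cleaved.
2. Include untreated substrate and fully duplex DNA to establish background and complete cutting.
3. Run a denaturing gel and divide cleaved signal by total signal. Scale this between the two controls to obtain the filled fraction.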